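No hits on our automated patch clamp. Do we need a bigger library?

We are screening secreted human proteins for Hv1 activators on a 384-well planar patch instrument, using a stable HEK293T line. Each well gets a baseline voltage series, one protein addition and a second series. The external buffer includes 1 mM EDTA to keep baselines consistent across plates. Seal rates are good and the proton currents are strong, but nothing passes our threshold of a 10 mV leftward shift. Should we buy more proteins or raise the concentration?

Rescreen what you have without the EDTA first. On Hv1 in HEK293T cells, that much chelator produces a leftward shift of about 40 mV by itself. Your baseline sweeps may have used up the response you are scoring, and even a strong activator such as albumin can look inert.

Prepare external buffer without chelator or added divalents, and exchange the proteins into it. If you use a seal enhancer, wash it out before the baseline. On a pilot plate, assign wells to buffer, 500 µM albumin, 1 mM EDTA, and albumin with EDTA, all at the same pH. Comparing their activation midpoints tells you how much your old buffer concealed. Once albumin responds clearly, run the library in the new buffer.

Give each hit the same four conditions, but don't discard it because EDTA abolishes its effect. Both zinc scavenging and saturated gating predict that. Instead, ask whether it still works on H140A, which binds zinc weakly, whether S3–S4 loop changes alter its effect, and whether FRET shows association beyond that of an unrelated protein of similar size.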